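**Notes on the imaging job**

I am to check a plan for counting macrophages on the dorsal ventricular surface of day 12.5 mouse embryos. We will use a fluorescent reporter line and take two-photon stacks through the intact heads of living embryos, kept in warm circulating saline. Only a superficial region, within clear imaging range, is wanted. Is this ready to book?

Lightly attached cells and moving liquid make me pause, since flow can clear a surface before it is measured. Fresh nanosheet coatings can float off filters in water, probably through poor contact with the support.

These very macrophages are lost and displaced in cryosections. If I were staining, I would need thick vibratome slices re-embedded in agarose.

But the disturbance has to reach the cells. Our saline runs outside the head, and nothing is cut, fixed or stained. The macrophages remain in their own fluid in an unopened ventricle. I will book the microscope, take the stacks as planned and count attached cells per surface area.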